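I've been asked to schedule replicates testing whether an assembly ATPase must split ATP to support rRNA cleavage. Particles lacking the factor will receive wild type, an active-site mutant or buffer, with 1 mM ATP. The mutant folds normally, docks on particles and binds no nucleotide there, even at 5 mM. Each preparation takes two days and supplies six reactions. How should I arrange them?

The schedule depends on whether "inactive" really means zero, since a remnant can sustain a response and make it look independent. Software meant to cancel vowel variability can leave plenty in the playback, probably through imperfect tracking, so continuing speech corrections needn't be independent of hearing.

Kinase-dead RIOK1 D324A poses that problem: it apparently splits one ATP and retains the products, unseen by phosphate-release assays, so its rescue leaves catalysis open. But an enzyme must bind ATP to split it, and mine doesn't, even above the working concentration.

I can read rescue conventionally, as cleavage without this factor's catalysis. I'll book six days for three independent preparations, running all three conditions in duplicate on each.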